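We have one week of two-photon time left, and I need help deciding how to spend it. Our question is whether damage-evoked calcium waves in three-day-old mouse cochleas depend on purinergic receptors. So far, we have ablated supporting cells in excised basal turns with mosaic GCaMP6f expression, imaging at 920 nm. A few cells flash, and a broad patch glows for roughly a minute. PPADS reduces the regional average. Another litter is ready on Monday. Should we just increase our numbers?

Spend the first sessions ablating several pups' cochleas that lack GCaMP, with and without PPADS. Match your existing age, turn, imaging depth, laser power, gain and lesion size.

Damage can brighten this epithelium without an indicator, with similar duration and PPADS sensitivity, so more reporter animals alone cannot establish calcium. How much this contributes on your rig is unknown.

Then compare background-subtracted ΔF between genotypes, keeping flashing cells separate from the patch. The flashes are probably real. Accept signals that follow expressing cells and clearly exceed negative tissue in both amplitude and drug-induced reduction.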